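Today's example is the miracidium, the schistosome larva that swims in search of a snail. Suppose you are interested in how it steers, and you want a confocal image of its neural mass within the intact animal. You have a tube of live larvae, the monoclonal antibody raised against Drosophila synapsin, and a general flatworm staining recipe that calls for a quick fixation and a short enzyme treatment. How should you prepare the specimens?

Leave out the enzyme. Proteinase K improves some stains, but it impairs synapsin labeling, probably by digesting the epitope. Getting an antibody inside achieves nothing if its binding site is gone.

Instead, fix for two hours in 4% formaldehyde, rinse, and give the larvae twenty minutes in 1% SDS in PBS. Room temperature makes sense, because cold SDS precipitates. Rinse in PBS with 0.3% Triton X-100, then block for two hours in that buffer plus 5% horse serum, 0.45% fish gelatin and 0.05% Tween-20. Apply the primary overnight at 4 °C, wash for more than two hours, and apply fluorescent secondary at 1:500 for another cold night.

You might think a little digestion would be harmless. In cercariae, however, five minutes often erases neural tubulin labeling while the flame cells stay brilliant. So when nerves look faint, please don't digest harder.

This synapsin preparation works in both larval stages, although the evidence is qualitative. If you change antibodies, stain digested and undigested aliquots, and judge them by the nerves themselves.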